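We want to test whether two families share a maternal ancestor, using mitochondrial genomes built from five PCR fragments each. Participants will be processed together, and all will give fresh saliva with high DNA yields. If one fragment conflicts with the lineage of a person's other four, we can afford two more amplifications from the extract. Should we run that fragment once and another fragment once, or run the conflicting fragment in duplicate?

Damage-induced miscalls worry many genealogists, but fresh saliva makes them unlikely. The issue is that you're combining separately labelled parts and taking their agreement as proof of ownership. Parts can be switched as a group, and no amount of replication on one reveals the source of another.

Suppose the four agreeing fragments came from a member of the other family. Duplicates of the fifth would match beautifully, and you might report shared ancestry with a few recent mutations, having largely compared one person with herself. More often the fifth is the stray, but duplicates cannot clear the other four.

Take your first option, because the conflicting fragment may be the only one from the right participant. Starting from the original extract, sequence all of it, overlaps included. For the second reaction, choose a majority fragment containing sites that separate the two lineages, and classify the results independently. If the majority is confirmed and the odd fragment now agrees, replace that whole fragment. If the majority changes instead, withhold the kinship conclusion until you have resequenced that person's entire genome.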